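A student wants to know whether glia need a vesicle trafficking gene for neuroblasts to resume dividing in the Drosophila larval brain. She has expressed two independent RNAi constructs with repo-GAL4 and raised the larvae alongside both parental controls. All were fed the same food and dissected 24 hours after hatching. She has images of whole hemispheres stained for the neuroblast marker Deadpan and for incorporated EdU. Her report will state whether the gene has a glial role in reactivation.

Most people would first compare the fraction of EdU-positive neuroblasts between knockdowns and controls. Following how those numbers arise shows that this is the right analysis here.

GAL4 switches on the RNAi wherever the driver is active. If those cells need the gene to support reactivation, fewer neuroblasts enter S phase and take up EdU. A reduction therefore locates a requirement somewhere within the driver's whole expression pattern.

That becomes a problem when the conclusion names a smaller group than the driver reaches. For example, moody-GAL4 is called subperineurial but also labels many neuropil glia at this age, so a subtype claim would require counting the labeled cells. This student used repo-GAL4, the standard driver for glia in general, and her claim concerns glia in general. Whichever subtype is responsible, her conclusion is the same. She can proceed without mapping subtypes.

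1. With genotypes concealed, count the Deadpan-positive neuroblasts in one hemisphere per larva, using consistent anatomical boundaries. Call this number N.
2. Count how many of those cells contain EdU, and call this number E.
3. Calculate E/N for each larva. Neuroblasts in one brain share an environment, so the larva is the unit of replication.
4. Compare each knockdown with the driver-only control and its own RNAi-only control, reporting the differences with confidence intervals. These comparisons account for effects of either transgene alone.
5. Check that both RNAi constructs give the same effect, which makes silencing of an unrelated gene unlikely.

If both knockdowns fall below their controls, she can write that the gene is required in glia for normal neuroblast reactivation.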